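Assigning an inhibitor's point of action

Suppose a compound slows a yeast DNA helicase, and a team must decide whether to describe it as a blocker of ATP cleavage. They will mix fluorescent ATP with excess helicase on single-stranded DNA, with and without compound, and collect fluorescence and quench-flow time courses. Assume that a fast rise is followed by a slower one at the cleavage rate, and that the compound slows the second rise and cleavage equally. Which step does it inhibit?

These data cannot say. Rapid cleavage proceeds at the pace of any slow step preceding it, so a compound that hinders an earlier rearrangement can produce the same result as one that hinders the chemistry.

First establish that the slow rate does not vary with enzyme concentration. If the label is mant, confirm the phase with single-isomer 3′-mant-2′-deoxyATP. Follow phosphate release with a biosensor to complete the timing.

The decisive experiment uses slowly hydrolyzed ATPγS carrying the same fluorophore. Record its trace and verify that negligible cleavage occurs over that interval. A slow rise that persists belongs between binding and cleavage, as it does for the helicase RecD2. Keeping the label constant matters because one analog can miss a phase that another shows. A rise that disappears might be cleavage itself, but its loss does not prove this.

If the rise persists and the compound still slows it, report inhibition of a step before cleavage. Otherwise, report slower observed cleavage of this analog and leave the target step unassigned.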